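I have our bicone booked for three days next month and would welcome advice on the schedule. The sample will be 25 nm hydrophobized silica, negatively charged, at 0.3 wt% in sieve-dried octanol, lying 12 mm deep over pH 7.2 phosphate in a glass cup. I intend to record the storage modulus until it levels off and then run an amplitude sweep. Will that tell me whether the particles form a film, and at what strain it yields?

Move the amplitude sweep much earlier, or you may measure the yielding of a sediment. Your silica will settle despite the sieves. Expect a hazy interface around day one and a modulus that has not levelled off by day two.

Before your booking, fill glass vessels to a 12 mm oil depth with the dispersion in dried octanol, in buffer-saturated octanol and in dried octanol over your phosphate. Do not substitute plastic tubes, which can conceal the problem. Over three days, photograph haze and deposit and assay the silica in the upper oil, sampling frequently at first. The first concentration drop or clouding sets your deadline.

Try the most stable condition in the rheometer, bearing in mind that presaturating might make things worse. Complete both sweeps before the deadline.

Separately, measure pendant drop tension with and without particles, including positively charged silica at neutral pH as a control. Yours will probably barely shift it in half an hour, which leaves slower or sparse adsorption open, so follow it longer. If adsorption shows up within your measurement window, report a film yield strain. If not, report an apparent yield strain with no film assigned.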